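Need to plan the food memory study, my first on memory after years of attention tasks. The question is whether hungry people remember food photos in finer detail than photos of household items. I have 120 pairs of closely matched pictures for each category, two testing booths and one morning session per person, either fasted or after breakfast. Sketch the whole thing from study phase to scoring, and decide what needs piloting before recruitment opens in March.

I'd use a mixed design, with fasted or fed randomised between people and category within. The key test is the interaction, whether hunger enlarges the food advantage. Aim for 64 per group, which gives 80% power for d = 0.5 on the food minus household difference. Two booths with two slots each morning would take about seven weeks.

1. Have everyone fast for 12 hours, with water allowed and the same caffeine rule. Give the fed group a standard breakfast of about 500 kcal while the others wait, and start 30 minutes later. Screen for diabetes, pregnancy, eating disorders and allergies, and record dietary restrictions.
2. Divide each category into 40 repeats, 40 lures and 40 foils, rotating sets across participants. Balance groups across booths and start times.
3. Show the 160 study pictures intermixed, for 2 seconds each with a half-second gap. Use a neutral judgement, such as "Would it fit in your hand?", and don't mention memory.
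4. After a 20-minute nonpictorial filler, test all 240 pictures with old/similar/new responses, following a short practice that explains "similar" the same way to everyone. Collect hunger ratings on arrival, before study and before test, then feed the fasted group.
5. For each category, score detail as "similar" to lures minus "similar" to foils, and recognition as "old" to repeats minus "old" to foils. Preregister the interaction on the detail score. Unlike in attention tasks, accuracy matters more than speed, so allow unhurried responses. Avoid scoring plain lure rejection, because people also say "new" when the original never comes to mind, which can favour the less memorable category. If one category's lures draw fewer "similar" responses, see where they went. Extra "old" responses suggest confusion with the original, and extra "new" responses suggest failure to retrieve it.

Pilot lure difficulty first, in January, on 15 to 20 fed people. Aim for roughly 30 to 60% "similar" responses to lures in both categories, and replace extreme pairs, since food photos can be more confusable with one another. If repeats often draw "similar" too, people may be using it for "unsure", so tighten the instructions. In February, run about eight people through the whole morning to check hunger separation, timing and response logging.

This design leaves people hungry at both study and test. If encoding is your specific interest, feed the fasted group straight after study and lengthen the delay for everyone.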